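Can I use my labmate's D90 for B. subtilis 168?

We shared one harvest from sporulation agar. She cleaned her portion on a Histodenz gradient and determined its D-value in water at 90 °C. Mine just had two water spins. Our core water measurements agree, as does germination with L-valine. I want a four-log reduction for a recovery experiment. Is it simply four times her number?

That will probably leave too many survivors. Purification lowers wet-heat resistance, particularly in agar-grown crops, and can do so without changing core water, calcium dipicolinate or germination. Her number describes her cleaned portion.

Run a 90 °C time course on your own suspension, at your working density. Count colonies and find when survival falls to one in ten thousand. Multiplying your own D by four works only if log survival stays linear that far. Allow for warm-up and batch differences, confirm the reduction in your slowest-heating tube, and repeat whenever you change the washing.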